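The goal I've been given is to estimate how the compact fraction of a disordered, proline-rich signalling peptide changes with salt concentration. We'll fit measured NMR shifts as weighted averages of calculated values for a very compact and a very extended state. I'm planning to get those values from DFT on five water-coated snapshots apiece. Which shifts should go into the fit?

Those endpoints would each rest on just five hydrated snapshots. Under those conditions, explicit waters give better amide proton shifts while erasing most of the distinction between states. My fraction is (observed − extended)/(compact − extended), so poorly separated endpoints make it unstable.

I'll get endpoints from UCBShift-X first, because empirical prediction resolves the states better. Every nucleus gets considered, whatever its type, and qualifies if its means differ by over 3.29 pooled standard deviations. Any further screening will use DFT in COSMO continuum alone, dielectric 78.4.

Since other groups' results are mixed, I'll precede that DFT screen with several residues chosen blind, running matching frames with and without waters within 4 Å. Waters stay where useful separation holds.

Continuum might overstate a gap, which would bias my fractions. For any candidate that loses separation with waters, I'll fix each peptide snapshot and average over independent water arrangements until the means settle. If its gap falls well below the continuum value, I'll drop it as a probable false positive. If separation recovers, it goes into the fit.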